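An assumption built into an analysis leaves its error in every result, so averaging cannot remove it. In brain MRI, starting the program FSL FAST from standard tissue maps biases its labels, apparently toward white matter. Averaging many such segmentations produces a clean map that remains biased.

**Exercise**

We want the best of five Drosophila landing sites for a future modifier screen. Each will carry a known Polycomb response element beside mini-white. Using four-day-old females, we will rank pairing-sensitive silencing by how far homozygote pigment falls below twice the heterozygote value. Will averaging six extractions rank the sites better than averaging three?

**Solution**

Every extraction is judged against a preset twofold rise, as every scan starts from a preset map. More extractions reduce scatter but retain that error. A site where the element cuts a twelvefold rise to twofold would lose to one where it cuts twofold to 1.5-fold, despite much stronger silencing.

Such baselines are realistic: for unknown reasons, mini-white alone far exceeds doubling at some sites. Before adding replicates, integrate the empty reporter at all five. Measure both zygosities, matched for age and sex, and divide each test heterozygote/homozygote ratio by its own site's control ratio. Rank on that score, which is 6 for the first site above and about 1.3 for the second.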